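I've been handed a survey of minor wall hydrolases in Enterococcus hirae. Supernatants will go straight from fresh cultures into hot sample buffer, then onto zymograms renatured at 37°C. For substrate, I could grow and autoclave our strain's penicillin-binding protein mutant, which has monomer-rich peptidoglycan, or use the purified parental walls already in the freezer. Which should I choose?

Degradation in storage would be the standard worry, but nothing will be stored. The real issue is that I'm detecting damage through disappearance, and any test with such an added condition overlooks whatever can't meet it. Reporter cells can miss seeds of the Parkinson's protein α-synuclein, possibly because aggregates must also outpace cell division.

Here a minor enzyme must release wall as well as nick it, which heavy cross-linking probably prevents. The freezer stock could give me too short a list.

In E. faecalis, one hydrolase missed on its own normal walls appears on autoclaved, less cross-linked cells. For E. hirae that's only a lead. I'll choose our mutant, which keeps the background matched, at 0.2% weight/volume, and check for extra bands against identically prepared parental cells. I'll cast both with and without trichloroacetic acid stripping, since removing polymers can erase activity or strengthen it.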